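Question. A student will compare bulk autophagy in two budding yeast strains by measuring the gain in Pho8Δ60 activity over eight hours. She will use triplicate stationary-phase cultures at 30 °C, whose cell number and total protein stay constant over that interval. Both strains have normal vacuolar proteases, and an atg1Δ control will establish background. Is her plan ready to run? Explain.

Model answer. One might first fear that delivered reporter will go unactivated, but both strains have the proteases needed to process it.

A subtler issue is that delivery is being judged by how much product collects. Wherever a product is continually thinned out, even substantial delivery may barely lift it above background. This probably explains why a constitutively autophagic mutant can pass for wild type during rapid growth in YPD, and why arresting division with hydroxyurea exposes it.

Such thinning needs new cell material for the enzyme to be spread through. In these cultures neither cell number nor total protein increases, so there is no dilution by growth between the two samples.

The plan is ready. She should harvest at the start and at eight hours, normalise activity to protein, and compare the strains' gains against that of the atg1Δ control.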